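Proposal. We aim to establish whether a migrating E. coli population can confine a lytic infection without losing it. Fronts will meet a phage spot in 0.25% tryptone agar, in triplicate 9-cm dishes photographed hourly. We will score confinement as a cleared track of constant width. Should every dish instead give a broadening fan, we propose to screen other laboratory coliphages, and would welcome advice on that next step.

Review. The fallback changes the ingredients while keeping the same short distance over which they are judged. If a disturbance has to develop before it produces its own correction, every candidate may appear to fail simply because the test stops early.

In this case the fan holds attractant that the dead bacteria would have eaten. That supply gradually draws the fronts on both sides towards each other. The screen could therefore discard one phage after another that would have shown exactly the confinement sought.

A broadening fan can be the prelude to a narrow infection carried stably by the reunited front, and the reunion may lie some 15 cm out. I would keep the original phage and enlarge the arena first. Start the cells near the corner of a 24-cm plate under mineral oil, with phage about 2 cm ahead, and photograph for two days. Score confinement when the gap stops changing and the infection matches the front's speed. Any model used to shortlist replacements needs a multistage latent period and separate nutrient and attractant, or it too will miss the closure.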